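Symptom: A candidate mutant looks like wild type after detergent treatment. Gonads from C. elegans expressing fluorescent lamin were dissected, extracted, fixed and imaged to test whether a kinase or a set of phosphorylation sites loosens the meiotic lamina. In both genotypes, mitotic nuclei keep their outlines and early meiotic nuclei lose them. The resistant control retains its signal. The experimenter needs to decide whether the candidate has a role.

Cause: This pattern appears whenever enough loosening remains for detergent to remove lamin. The candidate may be dispensable, or residual phosphorylation may support extraction while failing to drive the usual movement of lamin from rim to interior. Extraction cannot separate these possibilities.

Remedy: Score redistribution in unextracted gonads from identically tagged strains.

1. Image mitotic and crescent-shaped transition-zone nuclei in single confocal sections through their centers, exposing until the interior exceeds background. Avoid projections.
2. From mean intensities, find Q = (rim − background)/(interior − background) for each nucleus.
3. Within each gonad, divide mean transition-zone Q by mean mitotic Q to obtain D, which is normally below 1.
4. Compare D between genotypes, treating each gonad as one observation.

Interpretation: A rise toward 1 despite normal extraction indicates a partial defect. If neither assay differs from wild type, record no detectable effect and try larger site combinations before excluding a role. Healthy, viable animals do not rule out a defect.

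Limits: Few mutants have been assessed this way, so rely on matched controls and pilot variance, with no fixed threshold. Neither assay measures stiffness.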